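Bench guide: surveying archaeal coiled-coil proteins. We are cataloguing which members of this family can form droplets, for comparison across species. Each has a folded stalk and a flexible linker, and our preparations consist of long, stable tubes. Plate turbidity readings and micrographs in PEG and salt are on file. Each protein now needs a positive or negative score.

Scoring clumps as negative could misclassify proteins whose tubes aggregate but whose subunits condense.

1. Find the minimum urea that dissolves tubes, using light scattering. Confirm by circular dichroism that the stalk survives, since otherwise this test is invalid.
2. Add urea before PEG and salt, and maintain that minimum afterward to prevent reassembly. About 3 M may work, but titrate each protein.
3. Score droplets microscopically, because clumps also raise turbidity.
4. Cross-check a nonassembling mutant without urea to distinguish disassembly from denaturation.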